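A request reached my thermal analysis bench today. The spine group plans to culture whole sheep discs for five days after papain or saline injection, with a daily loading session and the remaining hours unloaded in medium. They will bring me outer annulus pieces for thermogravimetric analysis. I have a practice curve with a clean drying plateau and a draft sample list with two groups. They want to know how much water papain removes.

My instrument will tell me how much water each piece holds, but "removes" implies a starting value, and this list has none. Saline outer annulus could soak up medium during the unloaded hours. Papain tissue would then read lower even if it had lost nothing, however precise my balance is.

I will ask them to randomize discs within each sheep to three groups, adding one that I run on dissection day. Washing must be uniform, and the cultured discs must come off at the same stage of loading. I will load each piece promptly and calculate water (%) as 100 × (initial mass − plateau mass)/initial mass.

Then I will estimate saline minus fresh, papain minus fresh and papain minus saline, with sheep as a block and simultaneous confidence intervals. Only a drop below fresh counts as water removed. Calling papain unchanged requires its interval to lie within a margin we agree first.

The support for this swelling is slim, and it varies among laboratories. I will check it in sheep with a fresh-versus-saline run.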